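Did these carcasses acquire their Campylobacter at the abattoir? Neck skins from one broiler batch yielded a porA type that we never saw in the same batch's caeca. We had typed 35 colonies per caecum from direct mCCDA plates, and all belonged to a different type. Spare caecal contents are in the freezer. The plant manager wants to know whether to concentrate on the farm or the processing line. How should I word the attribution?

Hold the attribution until you know whether the birds already carried the skin type. Caecal picks often miss a co-dominant type, even one growing on that plate, and can all come from a minority. The familiar 95% limit, 1 − 0.05^(1/35) or about 8%, describes pickable colonies alone.

Bead-beat the frozen contents, dilute the DNA tenfold to start, and amplify the porA short variable region in triplicate with a high-fidelity enzyme. Sequence deeply, with blanks. Do likewise with DNA from all the growth on a plate, remembering that freezing can reduce recovery if you must replate. Call exact variants and remove chimeras, stop-codon sequences and those with ten or fewer total reads. Validation is sparse, so include a known mixture.

If the skin type is plentiful in direct reads, the birds arrived with that type, although shared porA does not prove a shared strain. A trace could be barcode cross-talk. If it is absent from both profiles across enough birds, with rarefaction curves levelling off, transport or processing becomes more plausible, and you should sample crates and equipment.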